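Ranking designed helical proteins by melting temperature can pick the wrong binder. A heat-stable design may grip its target weakly, and improve greatly when crosslinked far from its binding motif, possibly because the link repositions the helices. In general, a favourable state guarantees little when function has further requirements.

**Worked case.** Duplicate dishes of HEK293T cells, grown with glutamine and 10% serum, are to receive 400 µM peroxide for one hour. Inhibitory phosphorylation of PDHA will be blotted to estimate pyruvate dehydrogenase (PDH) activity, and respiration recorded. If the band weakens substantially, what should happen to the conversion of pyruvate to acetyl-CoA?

The estimate treats one prerequisite as sufficient, so any independent defect will go uncounted. Dephosphorylation, like stable folding, is the visible prerequisite. Catalysis, like binding, demands more, in this case a working DLAT subunit. The blot would thus predict a gain that may not exist.

Conversion will most likely decrease. This follows from a particular property of PDH: reversible oxidation of DLAT at Cys488, Cys586 and Cys618 can dominate over dephosphorylation. Respiration may still rise through glutamine use. Because laboratories report differing outcomes, the prediction should be tested. Assay activity per unit protein in mitochondria isolated with phosphatase inhibitors and no reductant. Confirm flux with a five- to ten-minute pulse of carbon-13 glucose, after which labelled citrate divided by labelled pyruvate should be lower than in untreated cells.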